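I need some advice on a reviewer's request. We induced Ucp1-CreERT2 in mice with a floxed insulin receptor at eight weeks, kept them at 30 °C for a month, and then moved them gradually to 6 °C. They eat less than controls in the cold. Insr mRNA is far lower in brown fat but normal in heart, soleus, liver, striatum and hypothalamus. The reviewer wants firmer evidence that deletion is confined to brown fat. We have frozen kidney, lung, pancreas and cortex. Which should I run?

A quick reply based on four more negative tissues would claim confinement without testing this driver's known exception. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even when a panel like yours is unchanged. More sensitive genomic PCR would not help with a site you never collected. I would locate the recombined cells first and select samples afterward.

1. Breed your own CreERT2 stock to Rosa26-tdTomato. Images from a constitutive Ucp1 line cannot substitute for this.
2. Induce at eight weeks with your original doses and repeat both housing phases. Process Cre-negative littermates for autofluorescence and untreated carriers for recombination without tamoxifen.
3. Examine the full range of organs with a fluorescence stereomicroscope, followed by sections. Cut through the brain ventricles with the choroid plexus in place, as it is easily pulled away. This broad search does the most to answer the reviewer.
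4. Collect every fluorescent site with clean tools and assay the recombined Insr allele. An in situ probe against the deleted exon also works. Tomato alone can overstate deletion at your locus.
5. Measure Insr mRNA in inguinal fat after the cold period. Cells that switched on Ucp1 after tamoxifen cleared should retain the gene, but verify this.
6. Consider what any additional deletion could do. The choroid plexus expresses insulin receptors, so confirmed loss there would justify an independent driver or local deletion before you assign the feeding change to fat.

If the deadline rules out breeding, limit your conclusion to the organs measured. Add that reporter recombination has been described in a small fraction of choroid plexus cells with this line, and that you did not assess that site. Support for that observation is slim and qualitative. The driver is still highly selective, and your brown fat explanation may well hold.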